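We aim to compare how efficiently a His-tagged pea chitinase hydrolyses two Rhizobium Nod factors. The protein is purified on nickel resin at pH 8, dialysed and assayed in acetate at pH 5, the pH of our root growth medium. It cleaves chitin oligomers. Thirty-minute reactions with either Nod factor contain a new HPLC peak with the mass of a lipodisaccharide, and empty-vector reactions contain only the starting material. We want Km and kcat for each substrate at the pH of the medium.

The natural first choice is to keep the present preparation and buffer and measure initial rates over a range of substrate concentrations. That is appropriate here.

Extraction at pH 7.5, immediate glycerol addition and neutralisation, and a fresh assay at pH 7 become worthwhile when a chitinase digests oligomers but appears inert towards Nod factors. This enzyme already releases lipodisaccharides from both substrates at the pH of interest, so there is no negative result to question.

We will therefore retain the protocol and choose incubation times that keep product formation linear and conversion below 25%. Substrate concentrations will extend below and above Km. Reactions will be stopped with an equal volume of n-butanol, and products will be quantified by C18 HPLC alongside empty-vector controls.

For each substrate, we will fit v = Vmax[S]/(Km + [S]) and calculate kcat = Vmax/[E], using the molar enzyme concentration. Because batches can vary considerably, we will use three independent purifications and compare kcat/Km within each. Means and standard deviations will be reported as applying to pH 5.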